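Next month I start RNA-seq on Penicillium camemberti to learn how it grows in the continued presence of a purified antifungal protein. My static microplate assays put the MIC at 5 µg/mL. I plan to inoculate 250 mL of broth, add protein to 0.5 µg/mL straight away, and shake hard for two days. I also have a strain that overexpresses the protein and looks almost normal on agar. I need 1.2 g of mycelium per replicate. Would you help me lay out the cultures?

An MIC describes the conditions in which it was measured, and a static well can greatly understate a protein's effect in a shaken flask. With dosing at inoculation, around a sixtieth of the plate value can prevent all growth, and around MIC/130 you can still lose some 95% of the harvest. This can happen even with richer broth and far more conidia. Your MIC/10 could therefore produce nothing, however many flasks you fill.

Since your question concerns continued growth, keep dosing at inoculation. Giving two-day-old mycelium about MIC/4 for one to three hours is an easier way to get material, but it captures the acute response, and some genes respond in opposite directions in the two designs.

Here is how I would proceed.

1. Rehearse the real experiment, with the same flasks, 250 mL volume, broth, spore density, shaker speed and two-day harvest.
2. Include a protein-free control and seven twofold dilutions from about 0.31 to 0.005 µg/mL, which spans MIC/16 to MIC/1,000. Reaching those low doses matters most. Continue downward if nothing grows, or upward if everything grows normally.
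3. Grow the overexpressing strain in this pilot too. A nearly normal colony on agar can go with a severalfold lower yield in liquid.
4. Weigh all harvests and settle on a dose that gives repeatable inhibition with enough material. Pipette it carefully, as twice the dose could leave none.
5. For each condition, divide 1.2 g by the yield per flask and round up. A yield of 0.25 g would mean five flasks per replicate.
6. Before extracting RNA, compare the main run's treated-to-control weight ratio with the pilot's. If growth is badly suppressed, interpret expression changes as possibly including developmental delay.

The size of this shift is known for just one protein and fungus, and nobody has isolated its cause. Your mold may behave differently, and a moderately inhibitory dose is not assured, so let your own weights decide.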